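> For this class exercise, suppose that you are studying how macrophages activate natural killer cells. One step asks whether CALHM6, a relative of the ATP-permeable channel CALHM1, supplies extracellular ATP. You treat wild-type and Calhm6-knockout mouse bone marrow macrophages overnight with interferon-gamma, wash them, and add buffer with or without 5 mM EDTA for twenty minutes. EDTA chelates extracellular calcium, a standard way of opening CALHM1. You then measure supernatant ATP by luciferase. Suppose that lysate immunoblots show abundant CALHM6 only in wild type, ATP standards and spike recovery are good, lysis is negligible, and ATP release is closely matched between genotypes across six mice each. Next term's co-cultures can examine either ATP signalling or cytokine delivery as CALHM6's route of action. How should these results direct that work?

Matched ATP release appears to argue against ATP signalling and so to favour cytokine delivery. That inference holds only if the assay could have detected CALHM6 at work.

Several technical explanations can be dismissed. EDTA could inhibit luciferase by binding magnesium, but spike recovery is good. ATP from damaged cells could hide a difference, but lysis is negligible. Failed induction and failed knockout are excluded by the immunoblots, and close agreement across six mice per genotype makes a large missed effect unlikely.

What remains is whether the protein was in a position to respond. EDTA acts outside the cell, and ATP reaches the supernatant through a channel only if that channel is open in the plasma membrane. A lysate blot pools every compartment. CALHM6 could be abundant yet stored in internal membranes, reaching the surface only after a further signal. This possibility matters here because the function under study involves natural killer cells, and none were present. Contact could be what recruits or opens the channel. Kinship with CALHM1 guarantees neither the same location nor opening in low calcium, and any EDTA response shared by both genotypes could come from other routes, such as connexin hemichannels.

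The supported conclusion is therefore narrow: CALHM6 is not needed for bulk ATP release from these isolated, primed macrophages under these conditions. It is fairly certain that this leaves release during cell contact untested. Intracellular storage is a plausible explanation, but remains a hypothesis. Cytokine delivery has gained no direct support, and even an internal location would fit either route.

Next term's work should not be redirected to cytokines on this result. Before the choice is fixed, CALHM6 should be localised by imaging primed macrophages alone and in contact with natural killer cells, with a surface marker and knockout cells for staining specificity. If it is at the surface or moves to the contact site, the co-cultures should examine ATP signalling, which remains the working plan. If it stays internal even during contact, cytokine delivery becomes the better use of the term.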